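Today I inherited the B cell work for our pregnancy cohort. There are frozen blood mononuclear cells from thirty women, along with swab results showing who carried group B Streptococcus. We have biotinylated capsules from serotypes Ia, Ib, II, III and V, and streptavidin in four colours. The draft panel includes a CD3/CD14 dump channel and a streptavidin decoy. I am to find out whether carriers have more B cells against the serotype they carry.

A bright event will arise whenever a cell holds on to my probe, whether or not its antigen receptor is responsible. All five capsules carry terminal α2,3-linked sialic acid, and some B cells appear to bind that through Siglecs. My dump channel will keep them because they are B cells. The decoy will miss them because it has no sugar, and two colours of the same capsule will just stain them twice. I could end up calling this background a response to carriage.

So the essential addition is **10 µg/mL unlabelled anti-Siglec-9 before the probes**. Gating away every multiple binder without blocking might cost me real cells.

Four colours give me 4 × 3/2 = 6 pairs, enough for five serotypes and an empty pair to estimate my detection limit. I will build each colour separately, adding streptavidin gradually until there are four moles of polysaccharide per mole. Then I will quench with 28 µM biotin and clear aggregates for five minutes at 2,500 × g.

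The cells will stay on ice. They get 20 minutes of viability dye and Fc block in PBS, a wash in PBS/0.5% BSA/2 mM EDTA, 20 minutes of surface antibodies and another wash. The blocker comes next. Its timing is not established, so I will try 15–20 minutes and leave it in. After setting aside a no-probe tube, I will stain for 30 minutes, titrating around 2.5 µg/mL, and wash.

I will score a cell only if it has its serotype's two colours and lacks the other two. Cross-reactive cells get their own column, since some may be genuine.

Support for this blocker is thin, so I will first split spare samples with and without it, looking for fewer multiple binders and preserved single-serotype populations. I also want antiserum-coated beads to verify each probe's identity. Finally, 30 minutes with 100 µg/mL unmodified capsule beforehand should reduce only the matching population. That needs a mismatched capsule as a control, because free capsule could compete for Siglecs too.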